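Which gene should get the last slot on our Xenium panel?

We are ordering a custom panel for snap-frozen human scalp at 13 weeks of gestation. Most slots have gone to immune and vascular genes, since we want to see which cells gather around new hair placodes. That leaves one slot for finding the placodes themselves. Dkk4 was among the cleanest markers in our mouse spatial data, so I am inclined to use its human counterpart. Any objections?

Give the slot to EDAR. DKK4 is essentially undetectable in situ in uncultured human fetal skin, although the placodes express other WNT targets and whole-skin RT-PCR can be positive. Changing instruments is unlikely to rescue so scarce a transcript.

The evidence is limited, so add DKK4 if another slot opens, but plan for a negative. Include human explants cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, plus vehicle controls, which should be faintly positive. Clear induction alongside blank EDAR-positive native placodes supports reporting DKK4 as below detection.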